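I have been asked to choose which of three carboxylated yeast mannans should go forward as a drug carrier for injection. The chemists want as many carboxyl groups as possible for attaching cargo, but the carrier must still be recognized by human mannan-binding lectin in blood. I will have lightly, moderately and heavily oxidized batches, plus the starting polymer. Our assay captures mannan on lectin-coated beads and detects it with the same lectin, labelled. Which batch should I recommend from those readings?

My choice depends on how much recognition each batch loses, and that depends on the buffer. Carboxylated mannan gives less sandwich signal than native. Raising calcium chloride from 5 mM to 30 or 100 mM lifts the oxidized signal and leaves the native one alone, so the gap narrows without closing. The evidence is limited, so I can rely on the direction but not the size. One run in one buffer would hide all this.

The most important condition for me is physiological calcium, because the carrier is meant for blood. Even 5 mM exceeds the plasma level, and the gap at physiological calcium is not established. I must measure it.

Alongside that, I will run all four polymers in our working buffer and at 5, 30 and 100 mM calcium chloride in Tris-buffered saline with 0.1% Tween-20. Each level stays the same through capture, washing and detection, and gets its own blanks.

I will dilute every polymer from 100 to 0.78 ng/mL, going lower if the signal stays at its ceiling. A saturated native reading could conceal a change, so I will compare only below saturation.

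If the gaps move, I will add 75 mM extra sodium chloride to the 5 mM buffer, matching the ionic strength of the 30 mM one. Equal recovery would point to a general salt effect. For now, nobody knows whether the carboxylates interact with calcium or whether salt screens charge or reshapes the chain.

The heavily oxidized batch may look acceptable at 100 mM, but I cannot take that as its true binding. At 5 mM the loss grows with oxidation and should be treated as weaker binding in that buffer.

If the gaps hold steady, our buffer stays. If they change, I will report the whole series as buffer-dependent, noting that signal is not a direct affinity measurement. Either way, I will recommend the most oxidized batch that meets the project's recognition requirement at physiological calcium.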